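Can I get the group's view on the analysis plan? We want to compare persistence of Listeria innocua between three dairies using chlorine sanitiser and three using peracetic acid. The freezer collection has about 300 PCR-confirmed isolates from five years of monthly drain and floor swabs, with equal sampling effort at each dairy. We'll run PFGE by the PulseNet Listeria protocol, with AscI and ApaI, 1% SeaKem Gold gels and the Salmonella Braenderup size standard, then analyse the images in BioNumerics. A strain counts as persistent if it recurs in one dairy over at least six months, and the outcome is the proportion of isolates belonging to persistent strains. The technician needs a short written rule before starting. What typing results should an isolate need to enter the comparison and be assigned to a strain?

The obvious rule is to require a clean, matching pattern with both enzymes and exclude everything else. Tightening entry like that protects against false matches, but it also removes isolates, so I'd ask whether the losses would be random. Poor plugs and bad gels mostly would be, and a repeat fixes them. Species misidentification is unlikely after PCR, and the Braenderup standard deals with normalisation between gels.

Failure to cut is different. The protocol was standardised for L. monocytogenes, and Listeria strains vary in their restriction and modification systems. Both enzymes can be blocked by cytosine methylation, so some L. innocua lineages might give good DNA that one enzyme never cuts. I can't say that yours will, but such a trait would be inherited. A resident strain could then vanish from the analysis every time it was recovered, and with only three dairies per sanitiser, that could shift the comparison. Accepting any single pattern goes too far the other way, because it loses discrimination merely to accommodate failed digests.

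Matching has a similar tension. Demanding identical bands could split a resident strain that gains or loses a prophage over five years, while loose matching merges separate introductions. That span of time favours a small allowance.

I'd give the technician this rule. Run every isolate with both enzymes, and repeat any failure from a fresh plug beside a control that digests properly. An isolate enters if it gives two readable patterns, or one readable pattern and reproducibly intact, uncut DNA with the other enzyme. Record "uncut" as a typing result. Isolates share a strain when every pair in the group differs by no more than three bands with each enzyme that cuts, and any uncut result involves the same enzyme. List all others as untyped, by dairy and date, without counting them as non-persistent.

I'm confident in the entry rule, but the band allowance is a convention, so check that the sanitiser comparison holds with identical patterns required.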